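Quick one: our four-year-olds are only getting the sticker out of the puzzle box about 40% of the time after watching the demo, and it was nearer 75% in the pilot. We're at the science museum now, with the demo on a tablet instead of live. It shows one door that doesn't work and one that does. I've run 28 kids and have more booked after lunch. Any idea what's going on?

My best bet is that the children see both doors being handled but miss which one worked. Failure is easy to read live, and much harder on a small screen in a noisy room. With about 11 successes in 28, a drop that big is unlikely to be just luck, unless the pilot was tiny.

Over lunch, sort the failures by what each child did first. If many tried the dud door, they are probably guessing or copying without registering the outcome. Check whether they favour the door shown first or last, and whether the video reverses left and right relative to their box. Refilm from the child's viewpoint, with a clear "Hmm, that one's stuck" and the sticker held up after the success, keeping to the pilot's wording if it had any.

If they chose the right door but couldn't open it, the video may hide the hand movement, so add a close-up. Try the box yourself too, in case it has started sticking. If they looked away or barely touched it, suspect distraction or shyness. Face them towards a wall, use headphones, and give them a minute of warm-up play. Check ages as well, since a museum sample may be younger than your pilot.

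This afternoon, I'd alternate live and tablet demos in the same spot, with the same script and time limit. After each child's attempt, ask, "Which door worked for the person you watched?" Wrong answers suggest the demo didn't get through, while right answers after trying the dud suggest copying or curiosity. If live recovers, the video is the problem, and if both stay low, look at the setting or the box. Six to eight children each will give you only a hint, so watch how they fail.

If a better video doesn't help, go back to live demos. Keep the first 28 as a separate batch, and score first door touched separately from getting the sticker.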